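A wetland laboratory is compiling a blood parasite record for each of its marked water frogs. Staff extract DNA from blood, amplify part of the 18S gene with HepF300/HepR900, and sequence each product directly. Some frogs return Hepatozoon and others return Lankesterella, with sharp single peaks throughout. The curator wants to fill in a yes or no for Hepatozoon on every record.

A trace displays the dominant PCR product. After n cycles, the ratio of two products is roughly their starting ratio multiplied by (a/b)^n, where a and b are their per-cycle amplification factors. A scarce but favored template can therefore dominate. These primers favor eimeriorinids, so Lankesterella alone and Lankesterella with Hepatozoon can look identical.

It follows that those frogs are undetermined for Hepatozoon. Retest them with hemogregarine-specific primers, entering "not detected" only if that test is negative. Evidence for the bias is limited and comes from reptiles, so check it using known mixtures.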